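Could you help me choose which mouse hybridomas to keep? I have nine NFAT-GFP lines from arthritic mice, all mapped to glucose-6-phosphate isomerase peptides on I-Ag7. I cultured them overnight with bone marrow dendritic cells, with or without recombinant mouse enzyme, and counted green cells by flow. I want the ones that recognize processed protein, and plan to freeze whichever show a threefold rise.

GFP reports peptide on MHC wherever that peptide came from, and your dendritic cells make this glycolytic enzyme themselves. A truly autoreactive line may therefore be active before you feed anything, leaving no room to triple. Keep all nine until you have done the following.

1. Give unfed dendritic cells an I-Ag7-blocking antibody or its isotype at 10 µg/mL. Treat fed cells likewise.
2. Repeat with MHC-matched monocytes or blood mononuclear cells, whose weaker presentation may leave a lower baseline.
3. Calculate fed minus unfed, and unfed isotype minus unfed blocked, in percent GFP-positive cells. Take cutoffs from replicate scatter and an irrelevant hybridoma.

A blockable gain on feeding shows recognition of the processed enzyme. If the unfed signal is high and blockable, freeze that line too, and assess feeding on the quieter cells. GFP in hybridomas cultured alone suggests tonic activity.

How often this happens in mice is uncertain. Blockade shows only MHC dependence, so check that knocking down the enzyme lowers the signal before naming it as the source.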